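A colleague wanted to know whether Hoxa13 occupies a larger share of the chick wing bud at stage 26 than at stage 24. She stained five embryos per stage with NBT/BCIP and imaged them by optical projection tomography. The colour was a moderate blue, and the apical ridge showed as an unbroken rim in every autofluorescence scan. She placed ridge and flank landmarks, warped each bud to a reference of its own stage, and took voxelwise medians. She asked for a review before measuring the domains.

Her approach is sound, and she can go on to the measurements.

The thing to check in chromogenic scans is whether the precipitate has hidden a thin tissue used for alignment. When a ridge is stained so darkly that it drops out of the anatomical channel, its signal tends to map into the mesenchyme and overlap domains there. Here the rim is continuous in every scan, so her landmarks rest on anatomy she could see. She is also measuring a broad territory, which does not require telling one thin layer from the next. Repeating the series with fluorescent detection would add little.

She should finish in the usual way, overlaying each warped bud on its reference to confirm the fit, outlining the median domain by a consistent rule, and dividing its volume by that of the reference bud. Five specimens per stage is reasonable, and the median will give a conservative boundary that resists an odd embryo. The result should be reported as spatial extent, since stain intensity does not support comparing absolute expression between embryos.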